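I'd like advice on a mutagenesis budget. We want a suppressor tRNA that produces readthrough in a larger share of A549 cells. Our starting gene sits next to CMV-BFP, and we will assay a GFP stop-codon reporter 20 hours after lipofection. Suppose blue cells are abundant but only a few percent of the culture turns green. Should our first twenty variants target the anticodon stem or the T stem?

Find out how the unmodified tRNA performs without BFP before buying either set. In lipofected A549 cells, a neighboring Pol II marker causes a steep drop in the proportion showing readthrough. At 20 hours, CMV marker counts look healthy and the remaining green cells have ordinary brightness, which makes the tRNA an easy suspect.

Remove the whole CMV-BFP cassette and transfect that plasmid in parallel with the original. Deliver the same number of copies, topping up the smaller plasmid with promoterless DNA. Compare the green percentage across all live cells at 20 hours, without gating on blue.

If removal raises that percentage, your vector is costing you responders. Try BFP on a separate plasmid first, and verify the green percentage, because co-transfection is not an established fix. Don't spend the budget flipping the cassette or changing to EF1a. Tandem and convergent arrangements behave alike, and EF1a also causes a large loss.

Order variants if the marker-free parent still misses your target, and build them in that backbone.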